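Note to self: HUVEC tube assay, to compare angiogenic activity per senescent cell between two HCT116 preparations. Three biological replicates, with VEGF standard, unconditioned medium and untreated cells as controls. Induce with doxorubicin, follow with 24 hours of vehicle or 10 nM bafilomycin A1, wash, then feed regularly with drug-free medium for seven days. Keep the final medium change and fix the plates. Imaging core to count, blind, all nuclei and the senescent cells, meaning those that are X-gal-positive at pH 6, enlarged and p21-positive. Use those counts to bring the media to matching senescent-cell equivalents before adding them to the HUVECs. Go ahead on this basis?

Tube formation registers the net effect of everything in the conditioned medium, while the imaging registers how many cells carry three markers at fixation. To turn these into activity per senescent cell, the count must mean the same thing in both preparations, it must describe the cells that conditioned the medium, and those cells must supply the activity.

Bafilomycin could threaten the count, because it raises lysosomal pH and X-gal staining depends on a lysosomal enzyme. Requiring all three markers means that losing this one removes a cell from the count, and only one preparation is exposed. Its medium would then be diluted too little and look more active per senescent cell. Is seven days enough for recovery? Washing removes free drug, and the staining buffer sets the pH, but neither guarantees that active enzyme has returned. The schedule alone cannot answer that.

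The empirical answer, from limited work in colon cancer cells, is that staining can be almost absent a week after a 24-hour pulse at 10 nM, while cells remain enlarged and p21 stays high. Lasting disruption of the enzyme is a likely but unproven cause.

Go ahead only with X-gal removed from the definition. Have the core count enlarged, p21-positive cells in both preparations, setting each threshold at, say, the 95th percentile of untreated cells, and match the media on those counts. Confirm arrest in parallel wells with 24 hours of EdU. Record X-gal separately, since a collapse in that marker alone after bafilomycin would point to interference with the stain.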